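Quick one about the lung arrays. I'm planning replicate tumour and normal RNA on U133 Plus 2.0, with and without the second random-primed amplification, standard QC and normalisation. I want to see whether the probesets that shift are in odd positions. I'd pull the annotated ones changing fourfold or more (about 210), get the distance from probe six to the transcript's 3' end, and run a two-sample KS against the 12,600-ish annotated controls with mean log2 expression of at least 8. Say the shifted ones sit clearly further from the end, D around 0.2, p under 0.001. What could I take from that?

Let's start with what a probe responds to, which is how much labelled RNA covers its sequence. The first round anchors at the poly(A) tail, and random priming in the second shortens the products, so upstream sequence is lost preferentially.

If position were irrelevant, could comparing 210 with 12,600 give us this result anyway? Unequal sizes don't bias KS. Chance would typically give a D of roughly 0.06, and p of 0.001 needs about 0.14. A few probesets sharing transcripts wouldn't close the gap to 0.2.

Could the expression cutoff do it? Bright controls may lean towards the 3' end, but brightness mostly reflects abundance and probe affinity. Our shifted probesets must also be well above background in one condition to move fourfold. That mismatch probably contributes a little, and matching controls on single-round intensity would show how much.

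So we could conclude that amplification-sensitive probesets tend to lie further from the 3' end, consistent with second-round truncation. We'd expect the distant ones mainly to lose signal, so let's plot gains and losses separately. A D of 0.2 leaves plenty of overlap, making position only a partial explanation, and we should keep tumour-normal comparisons within one protocol.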